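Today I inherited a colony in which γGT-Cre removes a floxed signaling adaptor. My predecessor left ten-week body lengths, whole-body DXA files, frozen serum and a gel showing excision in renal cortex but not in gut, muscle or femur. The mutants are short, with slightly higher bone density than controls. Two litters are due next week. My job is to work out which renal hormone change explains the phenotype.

Before choosing hormone assays, I should ask what else makes a mouse short and apparently dense. Wedged or fused vertebrae could do both by packing mineral into less projected area. The femur lane cannot rule that out. Limbs and vertebrae have different embryonic origins, and γGT-Cre can recombine in spine without showing up in long bone.

So my first job is excision PCR on lumbosacral vertebrae and cord, dissected apart, from several mutants, with ear as a germline check. I will radiograph mutants and controls, however straight they look, and score the new pups' tails at birth. Then I will redraw the DXA regions to separate limbs from spine.

If the spine is unrecombined and normally formed, the renal explanation gains ground. If it is recombined, I will pursue hormones against the limb measurements, allowing that local and renal effects may coexist.

Little is known about which spinal cells recombine, and they may never use our adaptor. A reporter cross with expression staining would help me check that.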